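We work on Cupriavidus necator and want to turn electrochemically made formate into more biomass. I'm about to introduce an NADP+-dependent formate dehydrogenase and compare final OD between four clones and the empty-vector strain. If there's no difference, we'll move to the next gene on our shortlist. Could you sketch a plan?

A quick "no difference" could label a useful gene useless. In an evolved strain of the yeast Yarrowia lipolytica, such an enzyme needs antioxidant protection before its benefit, about twice the final OD, appears. Whether Cupriavidus behaves similarly is unsettled, but checking is cheap.

Confirm enzyme activity, then grow all five strains in replicate with and without 10 mg/L butylated hydroxytoluene, borrowing the yeast dose. Mix it in from 10 g/L in acetone and give controls acetone too. Count a hidden gain only if treated clones beat the treated control and the clone-to-control ratio climbs beyond scatter.

Labs report mixed effects of NADPH boosting on reactive oxygen species, so stain every group (20 µM dichlorofluorescin diacetate, 30 minutes, fluorescence per OD at 485/535 nm). If treated clones read clearly below the untreated control yet have no growth advantage, seek another bottleneck. If they neither get that low nor grow better, try different protection. If they lead only when protected, keep the gene, try extra superoxide dismutase or glutathione reductase, and restain that strain.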